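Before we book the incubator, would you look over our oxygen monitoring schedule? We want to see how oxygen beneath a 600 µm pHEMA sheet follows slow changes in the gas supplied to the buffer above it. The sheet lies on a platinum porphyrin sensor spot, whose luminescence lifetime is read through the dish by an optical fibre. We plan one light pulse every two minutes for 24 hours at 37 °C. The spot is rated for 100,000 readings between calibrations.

Your two-minute schedule is fine. Frequent readings become a concern when a platinum electrode is electrically pulsed to reduce oxygen under thick pHEMA. Its current can then creep upward with the number of pulses, so readings have to be rationed. Your sensor is read with light, and there is no electrode reducing oxygen, so that restriction does not apply. Your 720 readings are also far below the spot's rating.

Calibrate at 37 °C in oxygen-free and air-saturated buffer, letting the signal settle fully in each. Seat the hydrated sheet without trapping bubbles, fix the fibre in place, and shield the dish from strong light. Log temperature alongside the readings, because it affects the lifetime, and note when each gas change occurs.

Convert lifetimes to oxygen with the manufacturer's Stern–Volmer calibration, and plot the values against time with the gas changes marked. Finish with the usual air-saturated check. Provided that it agrees with the starting value, you can interpret a rise in the trace as more oxygen beneath the sheet.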